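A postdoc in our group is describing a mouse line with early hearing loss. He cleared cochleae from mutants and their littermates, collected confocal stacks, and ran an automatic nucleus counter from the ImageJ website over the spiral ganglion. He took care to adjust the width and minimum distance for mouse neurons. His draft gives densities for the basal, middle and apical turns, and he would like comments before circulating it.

The size adjustments are sensible, but they do not show that the detected objects are neurons. If his counter is ITCN, he should look for a threshold box first. The copy distributed by the ImageJ website reportedly lacks one and works at 0.0, where weak peaks probably pass as cells. In guinea pig tissue, that means roughly 1.6 times as many neurons as an observer would count.

I recommend repeating the analysis with the UC Santa Barbara release, starting at threshold 0.1. Someone unaware of the genotypes and automated results should then hand-count a subset of identical outlines. Dividing the manual total by the automated total gives the factor by which to multiply his counts. Because he compares regions, each turn needs a separate factor.

He should not simply borrow 0.63, the multiplier for converting counts made at 0.0. It is a thinly supported whole-cochlea approximation for guinea pigs and may not suit mice or his stain. The revised draft should identify the download source, threshold and factors used.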